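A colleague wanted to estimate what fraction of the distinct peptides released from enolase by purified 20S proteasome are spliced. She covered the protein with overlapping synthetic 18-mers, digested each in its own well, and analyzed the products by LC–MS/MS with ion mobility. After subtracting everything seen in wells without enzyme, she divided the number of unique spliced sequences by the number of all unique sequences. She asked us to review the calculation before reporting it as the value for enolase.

The calculation probably overstates splicing in the intact protein, because every tile brings two ends. Roughly half of the products that keep a substrate end are spliced, against about one in eight internal products. The likely reason is that an end fragment needs only one cut and is therefore plentiful as a splice partner. Longer substrates mostly add ordinary cleavage products, so their spliced share tends to be lower even though more pairings are possible.

She should redo the analysis as follows.

1. Use an early time point, such as two hours, to limit product re-entry, and keep the control subtraction.
2. Search each undigested tile for synthesis errors, especially deletions, and exclude products sharing their junctions. The proteasome can cut faulty chains into apparently spliced peptides that never appear in enzyme-free wells. Hydrophobic tiles need particular care.
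3. Call a product terminal if it contains its tile's first or last residue, in either splice partner. Call the rest internal, and flag ambiguous mappings.
4. Calculate the spliced fraction among terminal products, T, and among internal products, I. Her pooled figure equals wT + (1 − w)I, where w is the terminal fraction of all unique products.
5. Use I to approximate enolase. This may cost about 70% of her spliced identifications, so she should add longer tiles.
6. Plot w, T and I against tile length. She should see w fall while T and I hold fairly steady. If they drift, she needs length-specific values. Resample whole tiles for uncertainty.
7. Confirm important spliced products with independently synthesized tiles.

The mechanism is inferred, and the split between the two classes is unconfirmed for whole proteins, so she should trust the direction more than the exact level. Her report should also say that the figure describes sequence diversity and does not measure molar yield.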